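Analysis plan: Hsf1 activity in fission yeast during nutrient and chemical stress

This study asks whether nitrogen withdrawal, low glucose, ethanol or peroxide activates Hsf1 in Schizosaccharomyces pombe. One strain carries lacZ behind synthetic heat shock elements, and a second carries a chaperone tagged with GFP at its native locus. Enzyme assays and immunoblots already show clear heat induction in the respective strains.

Both strains will undergo dose and time series for every stress, with induction expressed as treated signal divided by matched mock signal. Reproducible induction in either will define a candidate and select its follow-up reporter. Mutated heat shock elements will test Hsf1 dependence.

Concordance will not be required. In budding yeast, heat-responsive synthetic lacZ reporters may register peroxide but scarcely starvation, and tagged Hsp26 and Btn2 the opposite, so requiring both could exclude both stresses. Because the literature is inconsistent, our own series will determine each reporter's coverage in this species.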